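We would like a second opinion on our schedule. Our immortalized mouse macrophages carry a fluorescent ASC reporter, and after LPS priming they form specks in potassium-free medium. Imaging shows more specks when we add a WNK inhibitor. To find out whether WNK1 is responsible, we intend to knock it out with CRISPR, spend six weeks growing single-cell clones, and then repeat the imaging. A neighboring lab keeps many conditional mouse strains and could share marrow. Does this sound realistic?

Those six weeks of growth are the weak point. Without WNK1, cells lose more chloride and potassium and activate NLRP3 more easily, so your nulls would probably die by pyroptosis before you could image them. Stable clones can be made in lines missing NLRP3, ASC or caspase-1, but you want to observe the intact pathway.

Delete the gene just before the experiment instead. Ask for marrow from homozygous floxed Wnk1 mice with CreERT2, immortalize the macrophages, add your reporter and expand them while WNK1 is still present. Treat the whole population with 4-hydroxytamoxifen for 48 hours, using a dose that clears the protein on an immunoblot. Then prime and image without delay, next to treated CreERT2 cells lacking the floxed alleles. Primary macrophages from homozygous floxed LysM-Cre mice, stained for ASC, would also work.

Support for the loss of nulls is still slim, and it may apply only to immortalized cells or long culture. Keep a spare deleted flask and watch for propidium iodide uptake and the return of WNK1-positive cells.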